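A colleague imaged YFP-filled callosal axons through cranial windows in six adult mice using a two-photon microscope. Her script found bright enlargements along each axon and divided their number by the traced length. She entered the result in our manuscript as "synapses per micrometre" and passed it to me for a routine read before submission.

That label overstates the measurement. Enlargements can be non-synaptic, and synapses on unswollen shaft escape the script. These errors need not cancel. Calibrations vary between laboratories, and one from fixed tissue cannot be assumed for live imaging.

She should check with correlated electron microscopy of her imaged axons, then multiply her density by p/s, where p is the synaptic proportion of enlargements and s is the proportion of presynaptic sites detected. Otherwise, the manuscript should give raw varicosity density, alongside a sensitivity range from declared values of both proportions.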